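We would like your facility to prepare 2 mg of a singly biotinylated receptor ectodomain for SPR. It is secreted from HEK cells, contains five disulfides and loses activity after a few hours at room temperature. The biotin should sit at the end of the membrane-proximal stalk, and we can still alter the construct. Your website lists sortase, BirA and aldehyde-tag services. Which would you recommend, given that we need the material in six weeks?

We recommend BirA, with an AviTag at the end of the stalk. It adds one biotin to a defined lysine and can work during expression, sparing your protein a warm labelling step.

Assuming the stalk is C-terminal, we would add a short flexible linker, the AviTag and a His tag. A realistic schedule is:

- Weeks 1 and 2 cover cloning and sequencing.
- Week 3 is a pilot in HEK cells, using about 10 to 20% ER-retained BirA plasmid and 50 to 100 µM biotin.
- Weeks 4 and 5 cover scale-up, then nickel purification and size exclusion at 4 °C without reducing agents.
- Week 6 is for a streptavidin gel shift, an activity check and any top-up labelling.

If biotinylation is incomplete, we would finish it with purified BirA, ATP, magnesium and biotin overnight at 4 °C, then remove free biotin, which competes for the chip.

Sortase is a reasonable alternative if you also want to attach other labels, but needs more optimisation in the cold. We would avoid the aldehyde tag because conversion varies and labelling often needs warm or acidic conditions.

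Please send your sequence, typical expression yield and a known binding partner. Given the instability, plan on single-use frozen aliquots and running the SPR at around 10 °C.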